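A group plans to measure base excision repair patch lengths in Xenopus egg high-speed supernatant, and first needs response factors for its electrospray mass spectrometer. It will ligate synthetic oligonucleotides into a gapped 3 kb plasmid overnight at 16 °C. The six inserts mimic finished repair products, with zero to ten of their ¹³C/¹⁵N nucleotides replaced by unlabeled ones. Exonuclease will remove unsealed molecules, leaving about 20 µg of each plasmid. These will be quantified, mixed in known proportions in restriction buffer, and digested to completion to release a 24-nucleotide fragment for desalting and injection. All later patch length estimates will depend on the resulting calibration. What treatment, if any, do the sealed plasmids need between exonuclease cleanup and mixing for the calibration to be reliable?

What must be true for this calibration to work? The released fragments must reach the instrument in the proportions assigned to their plasmids, so I am looking for anything that affects the six preparations unequally.

Could unsealed molecules or spare oligonucleotides distort those proportions? The exonuclease step is there to destroy them. Could topology matter? All six are closed the same way, so any effect on dye binding should be shared, and complete digestion removes differences in cutting rate. Supercoiling them would add nothing.

Do the standards need exposure to egg extract? I see no reason, since the instrument measures a desalted fragment, and extract could process the DNA and alter its known label content. Nor should isotope substitution appreciably change digestion or recovery of the same sequence.

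Does exonuclease treatment leave anything that matters? It converts unsealed DNA into nucleotides and short pieces that still absorb at 260 nm, as does ATP from the ligation. If ligation efficiencies differ, absorbance would overestimate each plasmid by a different amount, and the error would look like a difference in response factor. Desalting after mixing would be too late to fix that. Surviving exonuclease could also attack the 24-nucleotide fragment once restriction exposes its ends. Heating might inactivate the enzyme, but would leave the nucleotides.

Is either problem certain? No, because the stated cleanup may already include purification, and a double-strand-specific dye would largely ignore nucleotides. But digestion alone removes neither contaminant, and about 20 µg is ample to tolerate a purification loss.

What would I do? I would give each plasmid one ordinary purification that removes protein and nucleotides, such as a silica column, and quantify it afterward. If the cleanup already includes that, no further treatment is needed. I am fairly confident this will give reliable mixing ratios and response factors close to equal.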